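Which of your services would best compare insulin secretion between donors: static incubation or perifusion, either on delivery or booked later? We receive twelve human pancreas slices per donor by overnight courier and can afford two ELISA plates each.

I would book perifusion for about 24 hours after delivery, for every donor. Cutting, and probably shipping, temporarily blunts the glucose response, and a few hours of washing does not appear to restore it. Perifusion separates basal and stimulated secretion over time, though slices may lack distinct first and second phases.

1. Culture the slices for that day with 5.5 mM glucose and protease inhibitors, ideally on gas permeable dishes. Then preincubate for one to two hours in oxygenated buffer with 3 mM glucose, 0.1% BSA and soybean trypsin inhibitor (0.1 mg/mL).
2. Randomize them into three chambers of four slices, since islet numbers vary widely.
3. Wash for 60 to 90 minutes at 37°C and 100 µL/min.
4. Run 3 mM glucose for 10 minutes, 16.7 mM for 30, 3 mM for 20 and 30 mM KCl for 5, followed by washout.
5. Extract the slices in acid ethanol, and report secretion as a percentage of insulin content and as fold over basal.

Two plates leave about 150 wells after standards and controls. That covers 40 single fractions per chamber, duplicate content measurements and some dilution checks. Collect every minute, assay most densely around the peaks and freeze the rest. Run one plate first so that you can adjust dilutions.

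Static incubation, after the same rest, is better if you only need a stimulation index or want to compare several treatments. Either way, record cold ischemia and transit times. Recovery after shipping is less certain than after cutting, so consider splitting a pilot shipment between arrival and next day runs.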